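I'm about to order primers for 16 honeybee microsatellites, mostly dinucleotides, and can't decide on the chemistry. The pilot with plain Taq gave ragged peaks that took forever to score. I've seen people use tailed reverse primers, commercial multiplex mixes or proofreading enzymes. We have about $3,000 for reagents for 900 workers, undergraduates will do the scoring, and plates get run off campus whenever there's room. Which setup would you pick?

I'd use a commercial multiplex mix, such as Qiagen Type-it or Multiplex PCR, with a PIG-tail on the 5' end of every reverse primer. Ragged peaks usually mean incomplete A addition on top of stutter. The tail pushes products to the plus-A form, which is easier for students to score. Some stutter will remain.

Aim for two eight-locus panels with directly labelled forward primers, checking dyes with your facility first. Start with 5 µl reactions, 0.2 µM of each primer and 10 ng DNA. Run 28 cycles, annealing at 57°C for 90 seconds, and finish with 30 minutes at 60°C. Freeze plates promptly in the dark until they go, and send them frozen or in formamide. With some primers and mixes, Taq adds a second extra base even in the fridge, and tails can encourage this.

Allow roughly $1,500 for primers and $800 to $1,000 for mix, assuming run fees and size standard are covered separately. If quotes come in high, labelled universal tails are cheaper but take more balancing. Proofreading enzymes give blunt products, and fusion types can reduce stutter, but I'd reserve one for a stubborn locus, amplified and run separately, since leftover Taq can add A after pooling.

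Test the panels on 16 to 24 bees before scaling up, comparing promptly frozen aliquots with ones left for a realistic wait. If peaks one base longer appear even in the frozen ones, shorten the final extension. Include a few drones, whose single alleles show students each locus's stutter pattern, and put the same two reference workers on every plate.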